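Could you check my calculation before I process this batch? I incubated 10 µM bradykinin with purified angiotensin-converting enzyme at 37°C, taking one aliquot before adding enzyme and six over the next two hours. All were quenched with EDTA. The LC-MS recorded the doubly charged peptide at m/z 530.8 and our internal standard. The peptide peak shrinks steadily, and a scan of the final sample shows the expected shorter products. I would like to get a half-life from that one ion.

Your single ion is suitable, and you can fit it in the ordinary way.

Following only the starting mass becomes misleading when a peptide oxidizes during incubation, usually at methionine. Uncut molecules then move up by 16 or 32 Da and are scored as digested unless their signals are added back. Your substrate is bradykinin, which has no methionine, cysteine or tryptophan. There should be no appreciable oxidized pool under these conditions, so you need no additional channels.

Divide the bradykinin area by the internal standard area in each run to obtain R(t). Percent remaining is 100 × R(t)/R(0), with the aliquot taken before enzyme addition as the reference. Fit those percentages to 100 × exp(−kt), and report the half-life as 0.693/k. Leave out points below your quantification limit, and check the residuals to see that one exponential describes the course.

The shorter products you found support reading the decline as cleavage. Give the enzyme concentration, substrate concentration and temperature with your result, since the half-life applies to those conditions.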